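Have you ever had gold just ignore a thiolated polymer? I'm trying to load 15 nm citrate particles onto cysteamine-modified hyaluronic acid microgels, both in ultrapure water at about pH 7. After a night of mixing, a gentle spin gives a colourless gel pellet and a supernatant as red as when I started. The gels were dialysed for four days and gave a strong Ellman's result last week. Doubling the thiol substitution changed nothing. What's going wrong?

This looks like charge repulsion. Citrate gold and hyaluronic acid are both negative at pH 7, and without salt the particles can't get close enough to bind, however many thiols you add.

Try small portions with 0, 5, 10 and 20 mM NaCl for a few hours, alongside gold-only controls. A red pellet and paler supernatant mean success, while a blue control means too much salt. If uptake is weak, lower the pH to about 4 to reduce the gel's charge.

Repeat the Ellman's test too, since thiols can oxidise within a week. If it has dropped, treat with TCEP and wash thoroughly.

Should loading remain poor, or you need gold throughout the gel, soak in chloroauric acid and reduce with borohydride, as the mesh may exclude 15 nm particles.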